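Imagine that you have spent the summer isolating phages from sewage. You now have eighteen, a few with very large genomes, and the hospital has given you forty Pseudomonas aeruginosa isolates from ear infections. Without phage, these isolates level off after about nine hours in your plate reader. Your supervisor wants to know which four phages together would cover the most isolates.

Your most consequential decision is when to stop counting. The usual virulence index compares areas under growth curves until the control enters stationary phase, which here means hour nine. Now picture a well that looks healthy until hour eleven and is nearly clear by fifteen. What score does it get? It gets zero, because everything interesting happened after you stopped. If a phage behaves that way on most isolates, you could throw away your broadest candidate.

So give every pair a full 24 hours. Put 200 microlitres of exponentially growing cells at OD600 0.1 in each well, add roughly one phage per ten cells, and take a reading every quarter of an hour. Divide the whole area under the infected curve by the whole area for that isolate alone. Anything under 0.8 is a hit, as long as your replicate controls never stray that far. Then, in another column, write down when the running ratio first went under 0.8. That is your measure of speed.

You may worry that resistant cells will grow back overnight. They may, but the area lost during many hours of suppression stays lost, so such a phage generally still counts.

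Next, recalculate with the nine-hour endpoint and look at each pair that switches category. Did it lyse late, or lyse early and recover? If wells are still losing ground to their controls at hour 24, try a longer run.

Choose four phages that fill each other's gaps, slow ones included, and sequence them promptly to rule out temperate ones. Plate dilutions too, ideally purified, because lysates can carry other antibacterials. Jumbo plaques may need 0.3% top agar to appear, while broth can miss phages that make turbid plaques.

Finally, don't assume that every large phage is slow. We know this behaviour from very few, closely related phages. And neither score has been established as predicting what happens in a patient.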